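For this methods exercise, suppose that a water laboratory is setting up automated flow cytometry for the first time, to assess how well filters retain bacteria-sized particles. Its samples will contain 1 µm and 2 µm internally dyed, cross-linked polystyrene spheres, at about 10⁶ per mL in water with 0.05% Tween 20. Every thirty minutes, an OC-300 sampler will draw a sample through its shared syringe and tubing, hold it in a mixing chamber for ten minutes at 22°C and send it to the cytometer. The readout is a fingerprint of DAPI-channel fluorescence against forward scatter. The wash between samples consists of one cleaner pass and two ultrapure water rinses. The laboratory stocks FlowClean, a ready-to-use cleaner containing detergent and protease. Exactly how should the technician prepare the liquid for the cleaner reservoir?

Does a ready-to-use cleaner need any preparation? Ordinarily it doesn't, but this one shares a syringe, tubing and chamber with the samples, so I want to know what a trace surviving two rinses could do during a ten-minute hold.

Could the protease change the particles? With living bacteria, I would wonder about damaged surfaces and altered staining. These spheres are polystyrene, with no stated protein coating or label, so the enzyme has nothing to digest.

Could the detergent extract dye or change forward scatter? The dye sits inside a cross-linked, glassy polymer. Releasing it or swelling the spheres generally takes an organic solvent or considerable heat, and I see neither in ten minutes with dilute aqueous residue at 22°C.

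Might residue make the spheres clump or stick? They already sit in 0.05% Tween 20, which keeps them dispersed. A twice-rinsed trace of another detergent should change that very little.

What about the cleaner appearing in the DAPI channel? Some formulations could fluoresce under ultraviolet or violet light, but dissolved residue would contribute a faint background rather than events with the scatter of micron-sized polystyrene. Micelles are far too small to resemble these spheres. DAPI here names only the detection channel, so there is no added stain for the residue to interact with.

Would diluting it be safer anyway? I can't identify anything that dilution would protect. It would weaken the wash that removes spheres from the shared path, and spheres carried from a feed sample into a filtrate would understate retention. Nor do I see a reason to add bleach, which could inactivate the protease.

So what should the technician do? Pour FlowClean into the clean reservoir undiluted, as supplied, with nothing added, and run the stated cleaner pass and two water rinses. I am confident that both sphere populations will keep their normal fluorescence and scatter positions.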